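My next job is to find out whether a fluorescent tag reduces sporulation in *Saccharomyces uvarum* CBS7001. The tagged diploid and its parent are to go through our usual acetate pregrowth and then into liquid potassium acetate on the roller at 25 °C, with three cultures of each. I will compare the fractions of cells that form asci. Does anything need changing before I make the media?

The thing to consider is whether the assay could hold sporulation so low that I would miss an effect of the tag. That can happen near a strain's upper temperature limit, where agitated liquid cultures may yield hardly any asci although acetate plates still work. *S. uvarum* prefers cooler conditions than *S. cerevisiae*, and for CBS7001 the problem is already present at 30 °C. For a job at that temperature I would use YPD pregrowth and ten days on plates.

My cultures will be at 25 °C, though, and there this strain sporulates about equally well by either procedure. Switching would gain me nothing.

I will treat the tagged and parental cultures identically and sample them on the same day. For each, I will count at least 200 cells twice and divide asci by the sum of asci and unsporulated cells. I will also record four-spored asci separately, in case the tag changes spore number without changing the total. I am going ahead with liquid acetate on the roller as planned.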